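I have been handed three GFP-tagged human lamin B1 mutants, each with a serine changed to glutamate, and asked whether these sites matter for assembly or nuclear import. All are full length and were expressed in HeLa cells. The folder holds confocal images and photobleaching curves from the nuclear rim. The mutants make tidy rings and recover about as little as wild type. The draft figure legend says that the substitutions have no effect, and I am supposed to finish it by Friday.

What would a poorly assembling mutant look like here? Possibly just like this. Lamin B1 is farnesylated at its CaaX motif, and that membrane anchor could both hold it at the rim and slow its recovery. My two readouts share one blind spot.

I need eight constructs, then: wild type and all three mutants, each with the CaaX cysteine intact or changed to serine. Losing the anchor weakens rim targeting by itself, so each mutant gets compared with wild type of the same background, in HeLa, at similar expression.

I'll score localization in about 200 cells per construct at 24 and 48 hours, then bleach rim, nucleoplasm and cytoplasm separately, with free GFP as a mobility reference. Extra mobility or cytoplasmic signal appearing only in an anchorless mutant would suggest that the anchor was compensating. Sedimenting purified protein will give me a separate assembly check.

The evidence for masking comes from a fly lamin, so these pairs must tell me whether it applies here. Friday's legend will read, "No difference was detected in farnesylated lamin B1, although anchoring could conceal a defect."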